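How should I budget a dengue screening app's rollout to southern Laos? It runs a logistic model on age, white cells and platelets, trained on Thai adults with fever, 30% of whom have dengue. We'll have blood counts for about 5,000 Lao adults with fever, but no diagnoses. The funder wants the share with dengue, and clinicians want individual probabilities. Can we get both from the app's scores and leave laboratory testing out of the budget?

Budget for testing. Estimating prevalence from scores by expectation-maximisation typically overshoots by about a fifth of the true value, and their plain average, though less biased, can miss badly at one site.

Confirm diagnoses in consecutive patients regardless of score; 400 give about ±5 percentage points. With that prevalence π, add logit(π) − logit(0.30) to each prediction's log-odds, where logit(x) = ln[x/(1 − x)].

This usually improves calibration with whole-population prevalence, but is unproven with small samples. Compare cross-validated deviance, estimating π without the held-out patients, and ship the adjustment only if deviance falls.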